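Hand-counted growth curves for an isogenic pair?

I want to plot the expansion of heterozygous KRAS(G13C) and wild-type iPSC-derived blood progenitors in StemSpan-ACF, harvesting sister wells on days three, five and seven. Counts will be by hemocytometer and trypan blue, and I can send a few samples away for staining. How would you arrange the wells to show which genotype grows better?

Most people would start with one curve per genotype in a complete cocktail, which misses the mutant's advantage. These mutants yield fewer cells than wild type when IL-3 is included, whereas in SCF plus FLT3L they cycle more and die less.

Grow both genotypes in SCF/FLT3L (50 ng/ml each), with and without 10 ng/ml IL-3. Send EdU-pulsed samples for cycling and fresh ones for Annexin V/7-AAD. Not every lab gets the same result, so check across three differentiations. Expect opposite day-seven rankings, and plot your measured curves in one panel per medium.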